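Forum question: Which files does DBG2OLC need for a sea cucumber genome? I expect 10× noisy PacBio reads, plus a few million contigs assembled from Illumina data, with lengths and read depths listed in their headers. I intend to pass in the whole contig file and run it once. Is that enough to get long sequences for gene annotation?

Best answer: Run it three ways. In the spider Stegodyphus dumicola, with similarly thin PacBio coverage, filtering contigs by length and depth lengthens the assembly and reduces fragmentation. If sea cucumbers behave likewise, your single run would sacrifice both benefits.

With identical settings and `LD 0`, try everything, contigs over 300 bp, and those also within 0.5 to 1.5 times your long contigs' typical depth. Try a lower floor too if your animal is heterozygous. Polish, then compare conserved-gene completeness, duplication and mapping of both read types. Adopt filtering only if length and contiguity improve without those checks worsening.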